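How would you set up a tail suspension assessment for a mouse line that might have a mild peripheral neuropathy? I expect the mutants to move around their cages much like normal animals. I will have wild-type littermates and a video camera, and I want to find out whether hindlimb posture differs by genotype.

Give the phenotype six minutes to appear. Mildly affected L-MPZ heterozygotes tend to close their hindlimbs only after minutes, so the customary 30-second check would probably miss them. That pattern is known at ten weeks on C57BL/6J, and your line's timing may differ.

Once the duration has ethical approval, film each mouse continuously, releasing any that becomes distressed. Predefine landmarks and frames, and score with genotypes masked. Compare the groups' hindlimb angles at 1–2 minutes and at 4–5 minutes, your primary window.

If a late difference emerges, add motor nerve conduction and three five-minute rotarod runs at 20 rpm. Deficits support the likely explanation, motor impairment, without excluding more passive hanging.

The longer protocol is practical, though not proven superior by direct comparison. Test its value by scoring clasping and angle in the same videos' first 30 seconds. With no difference anywhere, report a negative test that leaves neuropathy possible. With a clear immediate difference, adopt that brief measure. With a difference only later, continue using the full recording.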